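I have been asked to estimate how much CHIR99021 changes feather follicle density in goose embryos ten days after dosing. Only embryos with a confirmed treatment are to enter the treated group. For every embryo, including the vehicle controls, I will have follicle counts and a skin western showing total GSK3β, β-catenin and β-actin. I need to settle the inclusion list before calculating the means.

My density estimate could be biased if I hurriedly kept only embryos with normal-looking GSK3β, because I could be dropping the ones that responded. The drug lowers that signal in goose skin at ten days, though the reason is unknown. I won't require a drop either, as it doesn't last. I'll normalize each protein to β-actin and test whether β-catenin, which GSK3 marks for destruction, rises beyond the vehicle embryos' spread. If it does, that rise will decide inclusion, and no embryo will be excluded for its GSK3β band.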